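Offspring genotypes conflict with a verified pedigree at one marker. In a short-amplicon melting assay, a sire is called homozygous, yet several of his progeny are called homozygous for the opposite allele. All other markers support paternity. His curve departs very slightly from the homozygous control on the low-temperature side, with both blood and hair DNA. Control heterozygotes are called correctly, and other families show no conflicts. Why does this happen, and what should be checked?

The sire is most likely a heterozygote with partial allele dropout, caused by a second variant under a primer. If he is called AA, his B allele amplifies poorly, making just enough heteroduplex to give that low-temperature shoulder. Progeny inheriting it along with a maternal B are correctly called BB. Your control heterozygotes lack the primer mismatch, so they behave normally.

The decisive check is to Sanger sequence the sire, two conflicting progeny, their dams and a control heterozygote, using new primers about 100 to 200 bases outside the existing pair. Expect him to be heterozygous both at the marker and within a primer site. Check the whole length of both sites: a 3′ mismatch is usually worse, but even one at the 5′ end can sometimes weaken annealing enough to skew the curve. While waiting, rerun him with controls at an annealing temperature 3 to 5 °C lower. A growing shoulder supports dropout, although a severe mismatch may not be rescued.

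If both primer sites are clean, consider these alternatives:

- A second variant between the primers could alter melting enough to confuse the call, though heteroduplexes would usually be more obvious. The same sequencing will reveal it, and an unlabelled probe assay can resolve the target.
- A duplication or mosaicism could leave B underrepresented. Suspect this if the outer primers also give unequal peaks, and measure copy number and allele fraction by digital PCR, including semen if available.

A simple deletion could explain the pedigree conflict but not the shoulder, and agreement between blood and hair makes poor DNA unlikely.

Once dropout is confirmed, move the primer completely off the variant or, if space is tight, use a degenerate base at that position. Validate with all three genotypes and keep the sire as a control. Then retype all his progeny and any apparently homozygous relatives, because offspring with his weak B and a maternal A may have been miscalled AA without raising any conflict. Until then, treat this marker as unresolved in the family and let the paternity stand.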